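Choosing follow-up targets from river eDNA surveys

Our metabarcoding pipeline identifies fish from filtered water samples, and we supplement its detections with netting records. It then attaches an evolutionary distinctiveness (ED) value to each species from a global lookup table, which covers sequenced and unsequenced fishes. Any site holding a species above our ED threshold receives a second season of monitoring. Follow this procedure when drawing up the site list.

1. Mark each value as tree-derived or imputed, and note the method. Applying the threshold blindly lets one imputed number decide a site's fate. Genus or family means tend to exaggerate by around 40%, sharing relatives' ED loses up to half, and hybrids can still err. Tree-derived values may survive incomplete sampling well.

2. Sample complete dated trees for the whole clade, keeping the molecular topology fixed and restricting missing fishes to their genus or family. This estimates positions, from which scores follow.

3. Run picante::evol.distinct with type = "fair.proportion" on every tree before filtering to our detections, because removing relatives raises ED.

4. Apply the threshold to median ED, and record how often each fish passes. Include previously low scorers, since they may have been underrated.

5. Plot lookup values against new values by method and clade. Evidence on these biases is mixed, and fishes may behave differently.

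6. If trees cannot be built, require independent evidence before an imputed value adds or removes a site. Divergence from the nearest living relative earlier than the threshold supports inclusion, because that branch alone supplies enough ED. Log undecided cases as unresolved.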